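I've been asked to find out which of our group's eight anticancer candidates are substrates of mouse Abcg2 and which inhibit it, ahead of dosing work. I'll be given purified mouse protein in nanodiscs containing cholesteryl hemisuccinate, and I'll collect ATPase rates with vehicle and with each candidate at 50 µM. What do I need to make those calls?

A transported drug can pull an ATPase rate down. With human ABCG2, 50 µM topotecan does so in MSP1D1 discs of brain lipid and cholesteryl hemisuccinate, although it stimulates in liposomes. That isn't established for my mouse preparation, but I should allow for it.

Any candidate that slows my discs will go into an Abcg2 liposome assay, judged against those liposomes without drug. I'll also compare its own uptake with and without ATP, remembering that an unvalidated assay can miss transport. If uptake depends on ATP, I'll call it a substrate.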